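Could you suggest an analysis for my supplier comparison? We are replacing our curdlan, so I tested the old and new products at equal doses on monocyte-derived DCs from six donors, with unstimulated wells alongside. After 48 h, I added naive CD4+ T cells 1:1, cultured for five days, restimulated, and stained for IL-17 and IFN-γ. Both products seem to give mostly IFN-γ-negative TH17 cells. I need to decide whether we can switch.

A standard paired analysis will do. This readout can mislead when T cells join DCs only a few hours after curdlan, before TGF-β has been activated, because that inflates IFN-γ co-production. Your DCs had 48 h, so you can use the data as they stand.

1. Gate live, single CD4+ cells and apply consistent cytokine gates within each donor.
2. Confirm that both products raise IL-17+ frequency above the unstimulated wells.
3. Record total IL-17+ frequency for each sample, together with double-positive cells divided by all IL-17+ cells. Either can move without the other.
4. Average any technical replicates, then subtract the old product's value from the new one's for each donor.
5. Plot those differences with their mean and confidence interval, and compare them with the largest change your work could tolerate.

Switch if the intervals for both measures lie within your tolerances. If they are too wide to judge, add donors, since a nonsignificant difference does not establish equivalence. Record the conclusion as applying to DCs primed for 48 h.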